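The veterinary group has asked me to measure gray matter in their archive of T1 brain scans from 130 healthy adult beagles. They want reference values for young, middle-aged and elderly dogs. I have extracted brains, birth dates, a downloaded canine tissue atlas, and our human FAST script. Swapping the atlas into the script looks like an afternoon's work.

I should be wary of borrowed priors. In humans, MNI priors can skew FAST merely by initializing it, and cohort averages of those segmentations remain partly skewed. A canine atlas might behave similarly.

So I'll segment without priors first, register the partial volume maps to a beagle template for each age group, and average each tissue. Then I'll resegment using the matching averages (`-A`, `-a`), keeping them in the final classification with `-P`. I'm extrapolating from humans, so held-out, hand-labeled dogs must decide whether this beats atlas-seeded and prior-free runs.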